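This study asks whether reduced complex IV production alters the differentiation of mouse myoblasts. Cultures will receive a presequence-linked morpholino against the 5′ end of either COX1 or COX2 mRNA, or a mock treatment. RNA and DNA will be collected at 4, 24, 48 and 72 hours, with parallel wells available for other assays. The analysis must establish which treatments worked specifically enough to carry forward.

We will judge silencing by labeling newly made mitochondrial proteins under emetine. RNA abundance cannot decide it, because a working morpholino may leave its target intact or, as with COX1 in human cells, deplete it quickly and strongly. Neither outcome will disqualify a reagent.

For each target, we will calculate 2^(−ΔΔCt) relative to mock, using a nuclear reference and, separately, several untargeted mitochondrial transcripts. We will call a loss selective if it appears with both normalizations within 48 hours while mitochondrial DNA copy number holds steady. The final time point will not determine specificity, since other transcripts may dip by then.

Parallel wells will receive an internal-site morpholino, verified to spare translation, or thiamphenicol with and without the blocker. RNA loss with the drug but not the internal morpholino will suggest that abundance depends on translation. Absence of drug-induced loss will not establish an artifact, because labs obtain conflicting inhibitor results for unknown reasons.

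The depletion evidence comes from one human line, so we will measure the mouse response directly. We will use intact cells because isolated mitochondria do not show the loss.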